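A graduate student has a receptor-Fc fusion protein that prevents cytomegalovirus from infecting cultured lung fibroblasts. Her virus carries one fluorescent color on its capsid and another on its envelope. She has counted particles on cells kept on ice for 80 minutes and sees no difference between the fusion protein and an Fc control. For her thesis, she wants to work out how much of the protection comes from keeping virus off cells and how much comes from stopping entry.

Start with what a particle must do. It tethers to heparan sulfate, becomes firmly attached, and delivers its capsid. If V particles are offered per cell and these stages succeed with probabilities t, s and f, then delivered capsids number V × t × s × f.

A count on ice may measure little more than V × t. Equal cold counts therefore leave s untested, and an inhibitor could halve it unnoticed. Assigning all protection to f silently assumes that s is unchanged.

At 37°C, retained particles number roughly V × t × s, provided surface and internal particles both count. This dictates the experiment.

1. Preincubate virus for two hours at 37°C with buffer, Fc control or a neutralizing dose of decoy. Split each mixture among cold, warm and infectivity assays.
2. Bind the cold portion for 60–90 minutes on ice, wash and fix. Heparin confirms only that tethering is detected.
3. Add the warm portion directly at 37°C for 20 minutes. Replace it with medium containing the same treatment and fix 100 minutes later.
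4. Count all particles per cell, N, without protease stripping.
5. Estimate f as the fraction of capsids without envelope signal.

Define A = N(treated)/N(control) and P = f(treated)/f(control). Since delivery is N × f, relative delivery is roughly A × P.

With normal cold binding, low A points to impaired stable attachment. Normal A with low P supports a penetration block, and both can fall together. Infection far below A × P leaves part of the block unexplained.

To check a later block, add decoy after cold binding, warm the cells and pulse briefly with polyethylene glycol. Rescue without a boost in controls implicates fusion or preceding uptake, but does not exclude an attachment effect.

The temperature explanation rests on limited evidence and is unproven. Degradation could also lower N, so she should include an early time course.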